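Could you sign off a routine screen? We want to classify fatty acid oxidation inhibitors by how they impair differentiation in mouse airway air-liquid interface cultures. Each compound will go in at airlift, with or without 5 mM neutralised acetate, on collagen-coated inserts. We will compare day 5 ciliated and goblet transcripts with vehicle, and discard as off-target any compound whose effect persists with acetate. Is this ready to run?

Your sorting rule assumes that the bypass can only help. But a metabolite supplied in bulk may also regulate the cell, and if it lowers the same readout as the drug, successful replacement looks like failure.

In these cultures, 5 mM acetate or citrate can prevent differentiation even after pH adjustment, possibly by feeding back on fatty acid oxidation. You could therefore discard every properly selective compound. Showing that acetyl-CoA rose would not protect you. The evidence is thin and labs' experiences differ, so run a pilot first.

Compare vehicle, one inhibitor, acetate alone and the combination in three independent cultures, with matched sodium and pH and a day 0 sample. Read the acetate-only transcripts before measuring any metabolites. If they are suppressed, lower the dose until differentiation is spared, repeat the rescue, and then confirm replenishment. There may be no usable dose.

Also test your premise that cytosolic acetyl-CoA shortage causes the defect. Leaving oxidation intact, inhibit the citrate carrier SLC25A1 and ATP citrate lyase separately from airlift, and count mature cells around day 10. This can reduce ciliation, though not consistently. Before believing a negative result, confirm depletion through histone acetylation and try either knockdown or the lyase inhibitor BMS-303141.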